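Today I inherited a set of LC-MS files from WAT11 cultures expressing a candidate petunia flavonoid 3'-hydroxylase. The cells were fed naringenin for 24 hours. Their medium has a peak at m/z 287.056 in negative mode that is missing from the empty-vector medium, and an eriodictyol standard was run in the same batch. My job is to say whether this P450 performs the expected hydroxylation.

A peak like this arises when a P450 adds one oxygen to naringenin, moving 271.061 up by 15.995. With a day-long feed, I would worry if that oxygen landed on an aryl methyl, because the resulting primary alcohol can disappear into a carboxylic acid. Naringenin has no methyl group, though, and the new hydroxyl in eriodictyol is phenolic, so that route is closed. I'll compare retention time and fragments with the standard as usual. If they match, I'll report 3'-hydroxylase activity.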